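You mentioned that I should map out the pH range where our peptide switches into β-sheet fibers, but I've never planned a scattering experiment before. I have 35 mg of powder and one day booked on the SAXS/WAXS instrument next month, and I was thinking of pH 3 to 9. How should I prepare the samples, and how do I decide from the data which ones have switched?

I'd make seven samples at 10 mg/mL, one per pH unit from 3 to 9, and look for a 4.7 Å peak appearing alongside stronger small-angle scattering. At 150 µL each, that uses about 11 mg. Allow 5 mg for a pilot now, checking by infrared or circular dichroism roughly where and how fast it switches. Spend another 9 mg on half-unit steps and repeats there, and keep 10 mg spare.

To prepare them:

- Make a 20 mg/mL stock at a pH where the peptide stays dissolved, then mix it equally with 100 mM buffer. Citrate covers pH 3 to 6, phosphate 7, and Tris 8 to 9. Match ionic strength with NaCl, since salt also affects assembly.
- Measure each final pH, because residual TFA can pull it down, and save matching buffer for backgrounds.
- Age everything equally, say 48 hours. Load anything that gels into 1.5 mm quartz capillaries while still liquid, and seal them.

Ask the instrument scientist for q from about 0.01 to 2 Å⁻¹. Start with silver behenate for calibration, then your likeliest fiber sample to set the exposure, typically 20 to 30 minutes on a laboratory source or seconds at a synchrotron. Record transmissions and buffers, ideally in the same capillaries.

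After subtracting buffer, overlay the curves:

- Unswitched peptide scatters weakly and is nearly flat at low q.
- β-sheet fibers usually give a peak near 1.34 Å⁻¹ (4.7 Å) and a low-q log-log slope near −1 for rods or −2 for ribbons.
- A steep rise without that peak shows aggregation, but leaves β-sheet unconfirmed. Some β-sheet fibers pack differently and lack the peak, sometimes showing one near 6 Å instead, so check by infrared before calling these unswitched.

Plot peak area and low-q intensity against measured pH, and report the interval over which they climb. If the two disagree, let infrared decide. The peak can also be faint against water, so check doubtful samples for an infrared band near 1625 cm⁻¹ (in D₂O, with TFA removed and conditions matched), or remake them at 20 mg/mL. Pelleting also boosts the signal, and is safer than drying, which can itself create β-sheet.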